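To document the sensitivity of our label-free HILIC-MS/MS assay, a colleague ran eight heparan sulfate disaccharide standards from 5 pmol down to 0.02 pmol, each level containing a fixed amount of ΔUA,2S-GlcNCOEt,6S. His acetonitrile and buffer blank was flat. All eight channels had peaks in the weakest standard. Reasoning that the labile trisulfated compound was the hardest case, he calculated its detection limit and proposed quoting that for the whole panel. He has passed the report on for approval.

The report needs another control before approval. His blank omitted the internal standard, which can itself put signal into the channel of the analyte it most resembles, ΔUA,2S-GlcNAc,6S. A peak there at 0.02 pmol therefore does not prove detection. This compound's floor could be around an order of magnitude above the rest, although support for that size is slim and it may depend on lot and instrument.

He should inspect the uncorrected curve for a positive intercept or a flattened bottom end. On a clean system, before any strong standards, he should then make replicate injections of the internal standard by itself and extract every transition. Changing its concentration will show whether it is the source of any peak. If it is, he should cut the spike as far as precision allows or try another lot.

Each disaccharide then needs its own fit of analyte-to-standard area ratio against amount, with several points between 0.025 and 0.25 pmol. Taking s as that ratio's standard deviation in spiked blanks, he can quote 3.3s/slope for detection and 10s/slope for quantification, once repeated low standards bear them out.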